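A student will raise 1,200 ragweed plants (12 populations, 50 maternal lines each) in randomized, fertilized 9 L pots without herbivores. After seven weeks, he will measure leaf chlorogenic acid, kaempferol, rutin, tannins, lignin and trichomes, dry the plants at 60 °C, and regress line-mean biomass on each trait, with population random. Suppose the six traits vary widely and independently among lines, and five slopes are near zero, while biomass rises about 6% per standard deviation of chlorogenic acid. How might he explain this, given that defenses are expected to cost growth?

I first wonder whether chlorogenic acid is standing in for another measured defense. That would require substantial covariance, and the six traits vary independently, so fitting them together should barely change the slopes.

Next I consider what this regression assumes. It reveals a cost most cleanly in otherwise similar genotypes dividing the same resource budget. Ragweed is a variable outcrosser, and its maternal families can differ in carbon gain, development and seed provisioning. A population effect does not remove those differences within populations. Could they outweigh the cost? If one standard deviation of chlorogenic acid is roughly a few tenths of a percent of leaf mass, making it might cost around a percent of biomass, even with compounding. Family differences in vigor can easily exceed that, especially in large, fertilized pots. This leaves the association real, while limiting what it says about causation.

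I would have him report that no growth cost was detected for these six traits under these conditions, and that lines richer in chlorogenic acid grew larger. The likeliest explanation is that families acquiring more resources can afford both more growth and more of a fairly cheap phenolic, whose production may track carbon supply more closely than the other traits do. A direct benefit through antioxidant or UV protection is also possible, but this design cannot distinguish it. Costs could still appear under nutrient shortage, under competition or in seed production, so the result does not show that defense is free.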